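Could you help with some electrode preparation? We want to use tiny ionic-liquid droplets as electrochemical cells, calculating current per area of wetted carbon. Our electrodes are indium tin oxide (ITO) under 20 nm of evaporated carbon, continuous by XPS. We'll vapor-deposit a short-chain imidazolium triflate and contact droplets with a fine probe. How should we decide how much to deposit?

Your calculation relies on a thin film staying in place under a liquid that it hadn't met when you checked it. Weakly anchored films can pull away, and the gaps then get misread. In cancer-cell assays, for example, a gelatin coating can tear, probably under cell traction, and be scored as digested.

Your gaps would expose ITO, which also conducts. You would overestimate the wetted carbon area and could assign oxide currents to carbon.

This liquid can displace such a coating by about 100 monolayers, earlier than the roughly 200 for bistriflimides, so your XPS doesn't establish what the droplets touch. Prepare 25, 50, 75 and 100 monolayers. Examine each by SEM at 20,000–100,000× for ITO grains and shrunken carbon, and follow up doubtful areas by AFM. Stay away from coating edges, where liquid can creep underneath. Choose a dose below the first damage, even if its droplets are inconveniently small, and inspect again after probing.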